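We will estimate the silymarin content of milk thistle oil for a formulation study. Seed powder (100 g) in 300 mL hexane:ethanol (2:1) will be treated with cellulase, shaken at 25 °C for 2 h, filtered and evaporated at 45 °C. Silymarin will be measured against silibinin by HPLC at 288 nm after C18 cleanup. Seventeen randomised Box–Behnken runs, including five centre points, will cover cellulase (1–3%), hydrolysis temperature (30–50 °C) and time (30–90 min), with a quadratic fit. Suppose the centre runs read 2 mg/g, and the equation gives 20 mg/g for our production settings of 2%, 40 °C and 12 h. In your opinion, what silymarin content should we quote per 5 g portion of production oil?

Your two figures correspond to 10 mg and 100 mg per portion, so it matters where the larger one comes from. Seventeen runs is a standard design for a three-factor quadratic and is usually adequate within the tested range. But your times span 30 to 90 minutes, while production takes 720. On a coded scale where the data run from −1 to +1, that is +22.

The method relies on a smooth response looking roughly quadratic over a short interval. At +22, the squared time coefficient is multiplied by 484, so a coefficient of just 0.04 mg/g, easily produced by noise, would explain the whole predicted increase. Real extraction levels off as accessible material is depleted or partitioning reaches equilibrium, and a quadratic cannot represent that plateau. Twelve hours might give more silymarin, about the same, or less through degradation, and these runs cannot tell you which.

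The oil itself also matters. Routine silymarin assays suit defatted seed or extracts that dissolve in methanol, whereas you have a triglyceride matrix in which silymarin dissolves poorly. Ethanol can carry it into the extract, but it may precipitate on evaporation. The seed could contain enough to supply 20 mg/g, yet that much would probably be largely suspended solid, liable to settle or be filtered out. A spike recovery through the C18 cleanup and sampling of the oil as it will actually be used would cover this.

I would not quote 100 mg. Your data support about 10 mg per 5 g, as silibinin equivalents, for oil made with 2% cellulase at 40 °C for 60 minutes. That is only a provisional planning figure for the 12-hour oil, whose content has to be measured on actual 12-hour batches before you quote it. Alternatively, shorten production to 60 minutes and confirm the 10 mg at scale.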